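Antibody staining in flow cytometry is meant to sort marrow cells into blood lineages. But mast cells, which accumulate in older cultures, bind antibodies nonspecifically, probably through their granules. A control lacking the antibodies misses this, so these cells are misclassified. Matched antibodies of irrelevant specificity expose it.

The general point is that leaving out a reagent removes its ordinary properties along with its special one.

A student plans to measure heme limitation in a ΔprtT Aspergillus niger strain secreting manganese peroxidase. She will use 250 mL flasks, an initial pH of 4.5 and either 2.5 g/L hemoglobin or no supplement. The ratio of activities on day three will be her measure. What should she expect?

Her baseline also omits a whole reagent, so the ratio will include anything that added protein does.

| Cytometry | Culture |
|---|---|
| Antibody | Hemoglobin |
| Target recognition | Heme delivery |
| Nonspecific binding | General protein effect |
| Irrelevant antibody | Heme-free protein |

She should expect a large ratio that may greatly overstate heme limitation.

The last row is an imperfect match, because proteins are not interchangeable here. Serum albumin recovers little of hemoglobin's gain, so using it alone would reinforce her mistake. Soy protein or skim milk can recover all of it, even in a ΔprtT host, while hemin may be ineffective.

Not every laboratory finds this, so she should check with 5 g/L soy, 7.5 g/L skim milk and fresh hemin, with and without protein. She should infer a heme shortage only if hemin raises activity.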